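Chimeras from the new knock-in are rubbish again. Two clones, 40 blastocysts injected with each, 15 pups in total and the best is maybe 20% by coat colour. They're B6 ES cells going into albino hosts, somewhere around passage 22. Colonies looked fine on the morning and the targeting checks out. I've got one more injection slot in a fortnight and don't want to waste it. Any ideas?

My best bet is the cells, particularly aneuploidy, which B6 lines can acquire by passage 22 while looking perfect. Thaw the earliest vials of these and any sibling clones today, count 20 to 30 spreads each, and test for mycoplasma. Choose a clone with at least 70% normal counts, adding a chromosome 8 and Y copy-number assay if available.

Next likeliest is reduced potency, so grow them on fresh feeders with 2i/LIF for two or three passages, and inject 12 to 15 small, round cells. Albino B6 hosts are usually better than outbred ones. With good counts, eight-cell injection of six to eight cells can boost contribution.

If every clone is abnormal, postpone and subclone or retarget earlier cells. Meanwhile, breed your best male chimeras, since 20% sometimes transmits.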